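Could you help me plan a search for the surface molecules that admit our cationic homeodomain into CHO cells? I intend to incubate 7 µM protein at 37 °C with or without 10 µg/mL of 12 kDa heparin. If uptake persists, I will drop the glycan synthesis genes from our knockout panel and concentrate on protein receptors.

Your heparin dose falls where a known cationic protein's measured uptake rises, by up to fivefold, under these very conditions. That protein needs heparan sulfate, and higher doses block it, so your rule could discard the right genes.

Ratios won't predict your outcome, since sparse heparin inhibits another cationic peptide. Run 0, 3, 10, 30 and 100 µg/mL, extending upward if necessary, and choose an inhibitory dose as your control. Separately, compare parental and glycosaminoglycan-deficient cells without heparin. If the deficient cells take up less, keep the glycan genes in your panel.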